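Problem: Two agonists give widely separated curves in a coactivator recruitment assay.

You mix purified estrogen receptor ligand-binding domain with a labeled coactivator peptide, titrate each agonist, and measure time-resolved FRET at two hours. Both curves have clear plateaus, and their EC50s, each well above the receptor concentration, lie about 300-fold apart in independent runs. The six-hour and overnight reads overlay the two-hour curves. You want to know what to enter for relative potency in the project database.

Check first whether either curve was still moving when you read the plate. Your records already answer this, because both compounds give the same curves at two hours, at six hours and the next morning.

A large gap needs caution when it comes from a signal that builds up, such as luciferase secreted by cells. There, a slow agonist's EC50 may keep dropping after a fast agonist's has leveled out, so their ratio depends on the hour chosen. Such data call for full curves at several times and a comparison of onset at equally effective doses.

Your FRET signal reflects the amount of complex present at the moment of reading, and the overlapping curves show that it has reached equilibrium. Neither agonist is still catching up, so you need no additional kinetic work.

Divide the weaker agonist's two-hour EC50 by the stronger agonist's within each run. Enter the geometric mean of those ratios, about 300, with its confidence interval and the assay conditions. Label it as relative potency for coactivator recruitment.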